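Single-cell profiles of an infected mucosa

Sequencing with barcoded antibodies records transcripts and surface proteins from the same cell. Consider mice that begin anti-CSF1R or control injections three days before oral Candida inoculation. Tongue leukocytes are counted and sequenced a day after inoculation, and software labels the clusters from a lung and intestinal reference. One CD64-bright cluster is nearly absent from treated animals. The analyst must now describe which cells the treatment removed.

The customary approach calls a vanishing CD64-bright cluster macrophages, but it borrows both marker and antibody sensitivity from other organs. In the acutely infected tongue, brief blockade eliminates most Langerin⁺ dendritic cells, themselves CD64-bright, while Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells largely persist. Annotate the control clusters again, identifying the former by Cd207 (Langerin), Epcam and Zbtb46. Multiply each cluster's fraction by the leukocyte count per tongue, then compare the infected groups. Because support for this pattern is narrow and cell capture is uneven, confirm the loss in Langerin-stained epithelial sheets.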